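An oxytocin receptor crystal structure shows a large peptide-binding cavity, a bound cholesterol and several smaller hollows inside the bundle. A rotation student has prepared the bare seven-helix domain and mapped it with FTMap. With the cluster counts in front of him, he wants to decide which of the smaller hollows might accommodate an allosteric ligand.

Each hollow's count equals a limited total minus whatever lands elsewhere. Clusters captured by peptide and cholesterol sites therefore lower that count without making the hollow any worse at binding. This is probably one reason the soluble-protein requirement of 16 fails in GPCRs, where seven can suffice.

Relative position is thus the better guide. He should keep hollows ranked in the top three by FTMap or by FTSite. Since one cavity can divide its clusters, he should also, more tentatively, sum adjacent hot spots and rerank. Binding still needs experimental confirmation.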